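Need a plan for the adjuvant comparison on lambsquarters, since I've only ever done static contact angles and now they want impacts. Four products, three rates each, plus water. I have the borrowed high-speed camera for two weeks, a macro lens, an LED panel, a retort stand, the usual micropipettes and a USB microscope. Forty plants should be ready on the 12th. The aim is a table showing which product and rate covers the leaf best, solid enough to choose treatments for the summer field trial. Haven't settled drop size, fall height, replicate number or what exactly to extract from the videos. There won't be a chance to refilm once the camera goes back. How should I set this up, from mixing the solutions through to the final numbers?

Run ten randomised blocks of all thirteen treatments, three drops each, using matched leaves. Mix half, full and double label rates daily with the same water and fluorescent dye.

Spend two days piloting, ideally with plants ready. Drip roughly 2 mm drops from a syringe with a blunt 30 gauge needle, starting at 20 cm and adjusting until water bounces. Weigh twenty drops per mix for liquid volume, changing needles to match volumes. Surfactant drops may trap air, so imaged size can overstate volume and penalise good spreaders. Film backlit at 3,000 frames per second or more, with exposure under 100 µs and a scale each session. Analyse clips daily, refilm drops with bubbles, and reserve three days for repeats.

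Extract each drop's diameter, speed, maximum spread and whether it sticks, then photograph it at 60 seconds with the USB microscope. Rank by fraction retained, then area per weighed microlitre. Confirm the leaders with a sprayer, since field drops are much smaller.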